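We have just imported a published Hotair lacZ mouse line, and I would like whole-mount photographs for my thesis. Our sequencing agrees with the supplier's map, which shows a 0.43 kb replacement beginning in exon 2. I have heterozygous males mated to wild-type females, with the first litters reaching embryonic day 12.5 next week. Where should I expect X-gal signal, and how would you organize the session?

Most people would start by looking where the endogenous RNA is expressed, and that is right for your line. Expect staining in the tail bud and genital tubercle.

That reasoning can break down when a replacement starts in exon 1 and removes nearly the whole gene. The Hotair allele built that way produces the vertebral phenotype but fails as a reporter, despite keeping the promoter. Your sequenced allele starts in exon 2, preserves the first exon and intron, and is the one known to follow the RNA pattern. You need no redesign or additional line.

Collect the embryos as planned and save the yolk sacs for genotyping. Fix lightly, wash, and stain about five heterozygotes for up to 24 hours, checking the color periodically. Include the routine controls, with wild-type littermates to show background and a proven lacZ line to check the reagents.

Photograph each embryo from the side, then move the tail aside for a ventral view of the genital tubercle. Give the exact allele in the legend so readers know which line you used.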